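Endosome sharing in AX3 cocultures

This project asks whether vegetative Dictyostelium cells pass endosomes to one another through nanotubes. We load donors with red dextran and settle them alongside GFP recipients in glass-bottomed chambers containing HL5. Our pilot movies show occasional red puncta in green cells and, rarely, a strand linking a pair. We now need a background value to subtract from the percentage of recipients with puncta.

1. **Use 50 µM cytochalasin D for the background chamber.** Do not substitute a latrunculin. In these amoebae, 10 µM latrunculin B raises tube numbers by a factor of about 25, and 5 µM latrunculin A also permits tubes, perhaps supported by microtubules. Subtracting either could shrink the answer or turn it negative.
2. **Add three companion chambers.** Vehicle gives normal transfer, 10 µM latrunculin B demonstrates that we can see tubes, and latrunculin B plus cytochalasin challenges the suppression. Untreated tubes are too uncommon to provide a convincing test.
3. **Bring every chamber to 0.35% DMSO.** This matches the solvent delivered by our combined 20 mM cytochalasin and 10 mM latrunculin stocks.
4. **Allow 20–60 minutes at 22 °C, and do not rinse.** Latrunculin's effect mostly fades within half an hour of removal.
5. **Acquire live stacks with planes 0.2–0.5 µm apart.** Fixative damages the strands. Cover ten or more fields per chamber on three independent occasions.
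6. **Score thin links that run at least partly clear of the glass.** Consult brightfield or a membrane dye, imaged before it is internalized, because actin labelling becomes discontinuous.
7. **Record 100 × tubes / cells and 100 × connected cells / cells.** Aim for 1,000 cells per condition. Assuming independence, a zero count has a 95% upper bound near 300/N per 100 cells, or 0.3 when N is 1,000.
8. **Verify the control before using it.** Require numerous tubes with latrunculin alone and practically none in both cytochalasin chambers. The recipe rests on little evidence, all from vegetative cells in HL5, so recheck after changing medium and adjust dose or time as needed.
9. **Subtract the cytochalasin percentage from the vehicle percentage.** Enter it as cytochalasin-sensitive transfer, since dextran uptake and motility may also suffer. A decrease is not guaranteed, and assigning one to nanotubes requires seeing endosomes cross them.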